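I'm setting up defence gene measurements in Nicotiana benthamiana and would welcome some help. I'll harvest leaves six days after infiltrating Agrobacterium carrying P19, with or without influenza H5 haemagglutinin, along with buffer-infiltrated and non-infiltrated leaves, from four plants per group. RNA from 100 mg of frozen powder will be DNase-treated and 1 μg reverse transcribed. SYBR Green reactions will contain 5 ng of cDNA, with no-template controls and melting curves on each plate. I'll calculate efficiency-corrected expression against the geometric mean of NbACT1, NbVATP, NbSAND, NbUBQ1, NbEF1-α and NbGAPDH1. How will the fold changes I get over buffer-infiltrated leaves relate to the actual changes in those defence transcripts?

Let's write down what we measure: the target's fold change divided by the fold change of the reference geometric mean. If the references halve, every target looks twice as induced, so the denominator is our first concern.

Six days of Agrobacterium exposure and H5 production can certainly move housekeeping genes. GAPDH or actin might fall while ubiquitin rises. But we have six genes from different processes, and a fourfold shift in one moves their geometric mean by only about 1.26-fold. A serious distortion needs most of them to move together. Some shared drift is possible in stressed leaves, but as a rough estimate we would expect it to stay within twofold, whereas defence genes often rise tenfold or more. Since we use equal RNA inputs, we can inspect the raw reference Cq values for a common shift, which stability rankings alone would miss.

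Next, could abundant transgene RNA, bacterial RNA or loss of chloroplast ribosomal RNA alter what our microgram contains? They could, but each changes the share of host targets and references together, so it cancels in the ratio. Heavy degradation would cancel less reliably, so we should check RNA integrity if the H5 leaves are necrotic.

Finally, some defence transcripts may be barely detectable in buffer-infiltrated leaves with 5 ng of cDNA. That only matters if their Cq values approach the quantification limit, in which case we report the induction as a lower bound.

We should therefore expect the fold changes to reflect the real changes well in direction and approximate size, with caution for differences below about twofold. The comparison with buffer includes the response to Agrobacterium and P19, so to isolate the contribution of H5 we compare H5 plus P19 directly with P19 alone.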